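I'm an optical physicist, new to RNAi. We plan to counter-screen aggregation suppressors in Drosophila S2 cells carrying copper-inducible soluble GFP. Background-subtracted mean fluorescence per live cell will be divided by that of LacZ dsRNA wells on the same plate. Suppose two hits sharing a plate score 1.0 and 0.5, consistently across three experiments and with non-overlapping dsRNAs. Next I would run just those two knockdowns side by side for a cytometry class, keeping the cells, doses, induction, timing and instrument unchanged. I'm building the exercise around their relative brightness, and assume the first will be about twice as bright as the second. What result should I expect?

Each score is a brightness divided by the LacZ brightness on the same plate. Since the two hits shared a plate, the denominator cancels when I compare them, leaving a ratio of two in background-subtracted fluorescence per live cell.

Normalising to LacZ presumes that the control dsRNA is neutral, and it might not be. If it shifted reporter expression, a score of 1.0 would not mean that the first knockdown leaves GFP untouched. That would matter for interpreting the screen, but it would scale both scores equally, and the class is only comparing the two knockdowns with each other. Leaving out the LacZ wells cannot change their brightness.

Could the difference itself be fragile? Agreement between non-overlapping dsRNAs makes an off-target effect unlikely, and three consistent experiments argue against a bad well or a lucky knockdown. The second hit might affect copper handling, the metallothionein promoter, translation or cell size, but any of those would recur with the same cells, doses, induction and timing. The exercise doesn't depend on which mechanism is responsible.

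Then I consider whether the students will be measuring the same quantity. Dead cells are already excluded, and a per-cell mean doesn't directly depend on how many cells survive. The instrument is unchanged, so its response should carry over too. Inducible expression in S2 cells is usually broad, which means the histograms may overlap considerably even with a twofold difference in their means, but that was equally true of the original measurements.

I see nothing that undermines the assumption. I would confidently expect the first knockdown to be about twice as bright as the second in background-subtracted mean fluorescence per live cell, within ordinary experimental scatter, and I would build the exercise as planned.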